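A high cell density in a flat-mounted retina is easily mistaken for good cell survival. Yet dissection trims away the sparsely populated rim, so a more heavily trimmed retina looks denser even when every remaining cell is counted correctly.

Similarly, purifying proteoglycans from diseased aorta by charge retains molecules with charged sugar chains. Cleaved fragments without chains wash off earlier and seem scarce. Both preparations shed a particular kind of material.

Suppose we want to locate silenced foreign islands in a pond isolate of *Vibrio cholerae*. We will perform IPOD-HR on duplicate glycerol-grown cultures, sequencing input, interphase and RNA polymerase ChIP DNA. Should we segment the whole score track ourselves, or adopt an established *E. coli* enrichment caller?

This preparation also keeps only a portion, which may misrepresent the whole.

| Case | Kept | Underrepresented | False impression |
|---|---|---|---|
| Retina | Centre | Sparse rim | High density |
| Aorta | Highly charged molecules | Chainless fragments | Few fragments |
| IPOD-HR | Interphase | Some silencer-bound DNA | Few silenced islands |

Unlike a trimmed rim, the missing DNA leaves a measurable deficit against input. In *V. cholerae*, AT-rich acquired regions overlapping H-NS binding often form long negative stretches, probably through different partitioning. An enrichment caller returns GC-richer domains, rich in metabolic genes, instead.

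Segment the track yourself. Call positive domains, invert the scores, reset the thresholds and repeat. Keep negative domains that are reproducible, weakly transcribed and present before polymerase subtraction, which can manufacture dips at busy genes.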